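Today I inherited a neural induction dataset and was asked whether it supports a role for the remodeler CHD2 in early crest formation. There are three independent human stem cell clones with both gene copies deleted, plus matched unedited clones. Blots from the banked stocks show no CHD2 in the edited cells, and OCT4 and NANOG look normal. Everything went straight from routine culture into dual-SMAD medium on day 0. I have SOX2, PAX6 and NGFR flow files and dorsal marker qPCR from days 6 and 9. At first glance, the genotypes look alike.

Before accepting a negative, I should ask whether the protein could still have been working when induction began. That is a real risk when a degrader is added along with the cue. The cells can start choosing a fate before depletion has taken effect, and the remedy is to treat beforehand and then vary the start and washout times.

These clones, though, lack the gene, and the protein was already absent when they were banked. They have been dividing without it since editing, so neither leftover protein nor a brief chromatin lag can explain the similarity. There is nothing to start earlier or wash out. I can analyze this as an ordinary comparison of genotypes.

First, I will confirm sample identities and check that the unedited cells induced properly, with most becoming positive for SOX2 and PAX6.

Next, I will gate live single cells, set thresholds from the staining controls, and apply them consistently within each run. I will count crest as NGFR-positive cells negative for both SOX2 and PAX6, since overall PAX6 could mask a small population.

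Then I will normalize the dorsal transcripts to stable reference genes and compare edited and unedited samples from the same batch and day.

After that, I will estimate the genotype difference and its confidence interval for each readout. I will treat clones as the biological replicates, average their technical wells, and plot each clone so that an odd one stands out.

If the intervals are narrow and centered near zero, I will report that CHD2 deletion has no appreciable effect on these markers under this protocol. If they are wide, I will say what size of effect remains possible. The conclusion will concern permanent loss, since cells can adapt to a deletion. I see no reason to repeat the induction on a different schedule.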